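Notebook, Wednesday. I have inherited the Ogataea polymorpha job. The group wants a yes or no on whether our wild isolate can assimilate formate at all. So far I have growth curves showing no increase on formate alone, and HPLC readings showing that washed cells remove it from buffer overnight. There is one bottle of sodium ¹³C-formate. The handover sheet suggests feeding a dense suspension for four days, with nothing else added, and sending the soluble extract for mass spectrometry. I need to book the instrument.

What will power these cells for four days? They get one NADH per formate oxidised, and assimilation costs both ATP and reductant. If they run short, unlabelled carbon from their own biomass could replace whatever label the free pools had gained. I might write "no" simply because I arrived late.

I will make 24 hours my main harvest, adding 2 hours to see where label enters and 72 hours to see whether it leaves. That last sample matters because the schedule comes from sparse evidence in another yeast, with starvation only the likely explanation.

I also need HPLC at each feed, about every eight hours. My rate is (concentration after last feed − concentration now) / (hours × cell density). A sharp fall means I bring the main harvest forward.

Twin flasks will get ordinary formate. I will quench everything in 60% methanol at −27 °C, filter fast and use hot 75% ethanol for extraction. I will check serine and methionine first, comparing corrected M+0 fractions with the twins. A drop beyond control error and replicate scatter in fragments without the carboxyl carbon would support direct incorporation.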